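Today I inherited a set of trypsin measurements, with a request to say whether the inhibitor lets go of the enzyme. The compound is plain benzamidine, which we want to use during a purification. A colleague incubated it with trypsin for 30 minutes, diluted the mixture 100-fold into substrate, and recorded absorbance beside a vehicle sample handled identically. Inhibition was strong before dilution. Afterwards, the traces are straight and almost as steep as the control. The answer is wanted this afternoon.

Is half an hour enough contact to support an answer? It might not be for a mild electrophile, such as an unsaturated ester. That sort of compound can shut an enzyme down promptly and then spend hours forming a permanent bond, so an early dilution releases enzyme that would eventually have been lost. In that case I would compare roughly 1 and 12 hours of preincubation, each against a control of the same age.

But this is benzamidine. It sits in trypsin's specificity pocket through a salt bridge and other noncovalent contacts, and it has no warhead to react with the enzyme. There is no slow bonding step for an overnight incubation to reveal, so the existing experiment is enough.

I will fit a line to each trace and divide the treated slope by the vehicle slope. Straight traces make sense if release finished during mixing, and a small shortfall is consistent with the benzamidine left after dilution. This afternoon I will report rapidly reversible inhibition, stating the 30-minute preincubation and the dilution factor.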